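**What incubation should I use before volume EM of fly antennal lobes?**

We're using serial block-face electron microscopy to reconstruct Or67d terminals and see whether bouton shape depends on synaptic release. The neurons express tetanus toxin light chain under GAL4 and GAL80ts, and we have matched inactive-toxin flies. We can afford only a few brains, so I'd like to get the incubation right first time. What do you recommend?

**Best answer:** Most people choose a week or more at 30°C, but that much toxin can damage axons, particularly in young flies. You could end up reconstructing degeneration, which your inactive control cannot disentangle from silencing.

Keep the dose low. Stay at 17°C from rearing until the adults are about eight days old, then allow roughly four days at 27.5°C before fixation.

Support for those values is thin, so screen GFP-labeled siblings blind for beading, fragmentation and loss, and test transmission with projection neuron imaging. Spend your EM budget on the weakest induction that blocks release.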